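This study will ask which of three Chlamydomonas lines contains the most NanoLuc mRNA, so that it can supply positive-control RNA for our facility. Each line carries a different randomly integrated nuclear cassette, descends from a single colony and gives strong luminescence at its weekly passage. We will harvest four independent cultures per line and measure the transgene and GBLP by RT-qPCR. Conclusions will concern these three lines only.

We will compare the lines directly, using DNase-treated RNA and the usual parental and no-reverse-transcriptase controls. For each culture, ΔCq will be transgene Cq minus GBLP Cq. Subtracting the first line's mean ΔCq will give ΔΔCq, and relative abundance will be 2^(−ΔΔCq).

Construct differences can go undetected in unscreened pools dominated by non-expressers, whose share varies among laboratories and needs measuring before colonies are pooled. Each sample here is one clone already known to express, so no additional screening is needed. We will analyse ΔCq by one-way ANOVA and adopt the line with the most transcript.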